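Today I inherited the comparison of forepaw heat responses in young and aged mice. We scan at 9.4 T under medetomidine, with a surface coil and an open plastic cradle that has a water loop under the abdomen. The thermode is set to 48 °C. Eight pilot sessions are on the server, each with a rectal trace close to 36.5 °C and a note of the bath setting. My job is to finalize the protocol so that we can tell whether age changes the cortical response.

The rectal traces leave me ignorant of the skin over that loop. Roughly, contact temperature minus core temperature equals (heat loss − metabolic heat) / (contact area × conductance per unit area). An open cradle makes the deficit large and the contact small. The interface could be at 44–47 °C with the back near 35 °C, and heat nociceptors start firing around 40–42 °C. We may be applying a second painful stimulus all session.

First, I will calibrate thin fiber-optic probes on the bench and in the magnet, since the field can make some read several degrees low.

Second, and most important, I will reproduce the pilot cradle, coil and bath settings with mice of each age. Once rectal temperature settles in the bore, I will read the interface over the loop, at mid-trunk and at the front, plus the back, scalp and air. Each site gets its own entry, because a mean would bury the peak.

Third, if any contact exceeds about 39 °C, I will cut heat loss. My preferred fix is a grid suspending the mouse inside a chamber with separately heated floor and shell, with air near 36 °C. Simply turning down the bath would chill the animal.

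Fourth, I will confirm that rectum, back and belly all stay within about 0.5 °C of target.

Fifth, I will compare those readings with the temperature under the thermode, which may fall a couple of degrees short of its setting.

If I cannot recreate the pilot setup, I will report that skin temperature went unmeasured, that comparable cradles give backs near 35 °C and ventral hot spots of 40–47 °C, and that this is a possible confound. Those ranges rest on limited evidence, and receptors may be cooler than the interface. Ongoing pain could suppress paw responses through diffuse noxious inhibitory control, but I cannot promise that even warming will enlarge our signals.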